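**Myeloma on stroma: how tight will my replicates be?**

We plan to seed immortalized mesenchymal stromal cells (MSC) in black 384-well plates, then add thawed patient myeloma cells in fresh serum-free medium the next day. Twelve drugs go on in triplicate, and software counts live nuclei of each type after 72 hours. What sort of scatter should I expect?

**Best answer**

That depends partly on something you won't be measuring: whether a sheet of cells stays flat after a second population joins it. A sheet that is stable alone can lift in company, and software cannot separate nuclei that have been pulled into a heap.

Primary leukemia cells added in fresh serum-free medium sometimes do this to MSC, for unknown reasons. With myeloma it is only a suspicion. If it happens, expect holes within a day, low MSC counts and erratic myeloma counts, which you could mistake for an inconsistent drug response.

In leukemia screens, stromal-conditioned medium reduces detachment without evidently changing drug responses, so test it. Rinse separate MSC dishes at about 70% confluence and give them serum-free screening medium for three days. Spin it, and immediately suspend the myeloma cells in the undiluted supernatant. Seed your assay MSC in screening medium, leave that in place, and add half its volume of suspension. Run several patients both ways, inspecting before dosing and at readout. Where both layers hold, potencies should agree about as well as independent repeats.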